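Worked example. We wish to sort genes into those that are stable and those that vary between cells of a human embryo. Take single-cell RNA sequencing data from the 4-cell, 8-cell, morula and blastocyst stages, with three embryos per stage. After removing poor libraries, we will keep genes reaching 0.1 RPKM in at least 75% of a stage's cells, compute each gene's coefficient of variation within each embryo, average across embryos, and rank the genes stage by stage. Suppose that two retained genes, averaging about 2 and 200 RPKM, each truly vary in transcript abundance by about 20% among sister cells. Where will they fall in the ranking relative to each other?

My first thought is that dividing by the mean should put these genes on an equal footing, since their true standard deviations of 0.4 and 40 RPKM both give a coefficient of variation (CV) of 0.2. But I will be ranking measured variation, which includes the chance capture of individual transcripts, so I need to know how many molecules lie behind each value.

If I allow roughly a million mRNAs per cell, 2 RPKM represents a handful of copies and 200 RPKM several hundred. With perhaps a quarter captured, I am counting about one molecule against a hundred. Sampling adds approximately one over that count to the squared CV, giving observed CVs of roughly 1.0 and 0.22. Large early blastomeres might hold ten times more mRNA, but even then I get about 0.37 against 0.20. Uneven amplification adds further noise, and deeper sequencing cannot recover molecules that were never captured.

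Could the filter or the averaging rescue this? The filter removes the worst dropouts, but a gene averaging only two captured molecules can pass it with a CV near 0.7. Averaging three embryos just estimates the inflated value more precisely. Nor would I switch to the standard deviation, which would make the 200 RPKM gene look far more variable merely because of its scale.

I therefore expect the 2 RPKM gene to rank as substantially more variable, with the 200 RPKM gene towards the stable end, despite their identical biological variation. The gap will probably widen at later stages as the cells become smaller. To sort genes by their biology, I would fit CV against mean expression within each stage and rank departures from that trend, using spike-ins if available and leaving genes dominated by technical noise unclassified.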